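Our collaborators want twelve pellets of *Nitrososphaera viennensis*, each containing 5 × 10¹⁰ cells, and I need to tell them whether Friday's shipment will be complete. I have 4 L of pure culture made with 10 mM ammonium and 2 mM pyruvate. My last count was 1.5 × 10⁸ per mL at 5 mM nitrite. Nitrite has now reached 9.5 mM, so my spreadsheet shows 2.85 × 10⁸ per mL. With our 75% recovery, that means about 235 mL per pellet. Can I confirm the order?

Hold off until you have counted again, because you may have only nine or ten pellets. Your pyruvate is one fifth of your ammonium, and it should be at least half. It is depleted as it neutralizes peroxide, after which the population can stall while nitrite goes on rising. With your recipe, expect a ceiling somewhere near 1.8 × 10⁸ per mL, which would leave each planned pellet over a third short.

Count today, and set the volume per pellet to 5 × 10¹⁰ ÷ (measured density × 0.75). Twelve pellets require at least 2 × 10⁸ per mL. If counting is impossible, use your last real density. That gives about 445 mL each, or barely nine pellets.

Adding 3 mM pyruvate would restore the ratio, but little ammonium remains to support growth. Make up the balance with another batch containing 10 mM ammonium and 5 mM pyruvate, checked for bacterial contamination. That proportion is a practical guide with thin evidence behind it, so verify the final density before committing to the remaining pellets.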